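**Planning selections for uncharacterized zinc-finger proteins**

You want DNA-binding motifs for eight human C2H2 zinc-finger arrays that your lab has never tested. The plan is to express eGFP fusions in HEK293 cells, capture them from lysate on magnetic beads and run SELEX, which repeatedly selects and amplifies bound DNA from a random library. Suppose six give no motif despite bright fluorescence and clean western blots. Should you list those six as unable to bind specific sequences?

Make the proteins in wheat germ extract, and do not call any of them a non-binder. In bead-based SELEX, human C2H2 arrays made in wheat germ yield a motif about half the time, against under a fifth from HEK293 lysate or E. coli-based translation. Failed preparations often glow and blot as well as successful ones. The protein source is the likely reason for the gap, although constructs, beads and washes could account for some or all of it.

1. Express N-terminal eGFP fusions in TNT SP6 high-yield wheat germ extract, allowing 5 µL per selection per cycle.
2. Load anti-GFP antibody ab290 onto Protein G Mag Sepharose Xtra, using 1 µL of slurry per selection.
3. Block beads and plates with bovine serum albumin for 15 minutes, then wash.
4. Capture the protein for one hour at room temperature, and wash again.
5. Bind the library for one hour at room temperature in 20 mM HEPES at pH 7, 140 mM KCl, 5 mM NaCl, 1 mM K2HPO4, 2 mM MgSO4, 100 µM EGTA, 1 µM ZnSO4 and 0.1% Tween 20.
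6. Wash extensively, heat-elute and amplify. Add one final PCR cycle with twice the primers and nucleotides.
7. Between rounds, reduce single-stranded artifacts by adding 1:10 volume of 100 mM acetic acid to the PCR, then 0.75 U of mung bean nuclease. Incubate for one hour at 30 °C.
8. Sequence the selected pools. Accept motifs that reproduce, preferably with confirmation from another assay.

Keep any lysate preparation that gives a confirmed motif, because sequence preferences agree closely when different sources work. For the remaining arrays, run wheat germ first and lysate second. If neither gives a motif, enter the protein as unresolved.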